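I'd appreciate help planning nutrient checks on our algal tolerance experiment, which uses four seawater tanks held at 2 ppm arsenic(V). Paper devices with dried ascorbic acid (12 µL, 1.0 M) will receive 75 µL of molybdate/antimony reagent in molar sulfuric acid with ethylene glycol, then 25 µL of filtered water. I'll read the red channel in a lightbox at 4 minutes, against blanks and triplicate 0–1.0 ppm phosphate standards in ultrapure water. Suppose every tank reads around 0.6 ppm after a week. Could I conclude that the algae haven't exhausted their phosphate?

I first need to ask what else in these tanks could turn molybdate blue. Arsenate closely resembles phosphate and forms its own heteropoly complex, which ascorbic acid reduces to a blue that the red channel cannot distinguish. At 2 ppm arsenic, I get about 27 µM arsenate, whereas 0.6 ppm phosphate is about 6 µM (19 µM if expressed as phosphorus). Arsenate develops colour more slowly, but only about a quarter of its full response would explain the whole reading, or roughly 70% on the phosphorus basis. With antimony and so much ascorbic acid, I can't rely on four minutes to exclude it, and ultrapure standards won't reveal it.

I also wonder about sea salt shifting the calibration, but that should mostly alter the slope modestly and is unlikely to create 0.6 ppm from nothing.

So no, I couldn't conclude that phosphate remains. Arsenate could supply much or all of that colour in exhausted tanks. I'd run phosphate-free seawater containing 2 ppm arsenic(V), then remeasure the tanks after reducing arsenate to unreactive arsenite with an acidic metabisulfite/thiosulfate pretreatment. I'd treat seawater standards identically and confirm that the arsenic-only blank falls to baseline while a phosphate spike is recovered.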